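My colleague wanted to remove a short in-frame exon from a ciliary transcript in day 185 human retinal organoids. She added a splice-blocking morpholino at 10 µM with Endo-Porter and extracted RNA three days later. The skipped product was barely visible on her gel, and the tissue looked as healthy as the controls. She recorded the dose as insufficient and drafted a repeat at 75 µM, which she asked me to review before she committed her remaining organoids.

I would keep the concentration and change the calendar. In organoids this mature, skipping can accumulate for weeks, so a faint band on day three is compatible with a useful oligo. One dose may reach roughly a third of transcripts by week four, and weekly dosing may exceed half. Moving to 75 µM might brighten the early band, but expect toxicity from about 25 µM upward.

She should divide the organoids between a single 10 µM dose and four weekly doses, each with a control oligo on the same schedule. Medium changes need logging, since they determine how long the single dose stays available. On days 7, 14, 21 and 28, she should assay lactate dehydrogenase release and harvest treated and control organoids together. Percent skipping is 100 × skipped / (skipped + full-length), confirmed by quantitative PCR for the exon-containing transcript.

If skipping still falls short, more time or further doses come before a higher concentration. These expectations rest on narrow evidence, so her own curve should decide the final schedule.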